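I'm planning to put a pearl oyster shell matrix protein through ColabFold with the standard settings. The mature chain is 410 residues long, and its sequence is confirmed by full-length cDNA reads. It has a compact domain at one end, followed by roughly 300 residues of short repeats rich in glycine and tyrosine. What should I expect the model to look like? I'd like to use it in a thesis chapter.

People often fear that repetitive genes have been misassembled, but your full-length reads take care of that.

What matters more is that three quarters of the query is compositionally biased. A similarity search may return almost nothing for such a region, probably because it discounts matches of that kind. Whatever is built from the results then reflects the search's omissions as well as the molecule.

I would therefore expect a folded end domain trailing a long, low-confidence coil, because ColabFold's MMseqs2 search may cover only the domain. Your chapter could then call the repeats disordered and without relatives when neither has been shown. I'm extrapolating from limited experience with silk, and your repeats may really be disordered.

To see whether the search is responsible, plot the number of non-gap sequences at each position, since the total can conceal an empty stretch. If depth collapses over the repeats, leave them unmasked and run Jackhmmer against UniRef90, small BFD and MGnify. Begin with 50% query coverage and 20% identity, lowering the coverage threshold if you lose the short domain's homologues. The gain can be several hundredfold. Predict five models from the merged hits. If a consistent fold replaces the coil, present both searches in the chapter and describe the fold as an alignment-dependent hypothesis.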